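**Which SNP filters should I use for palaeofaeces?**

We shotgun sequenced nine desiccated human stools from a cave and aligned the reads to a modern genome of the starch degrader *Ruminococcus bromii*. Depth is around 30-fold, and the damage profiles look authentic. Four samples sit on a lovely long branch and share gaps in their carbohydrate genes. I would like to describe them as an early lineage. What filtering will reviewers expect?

**Accepted answer**

Assemble each stool de novo and establish species by average nucleotide identity (ANI) before filtering anything. Bin the contigs, retaining genomes at least 50% complete with under 10% contamination. Cluster them at 95% ANI alongside isolates and ancient and modern metagenomic genomes from across the genus. Check that universal and species-derived marker trees recover those clusters.

Reads from a species you haven't supplied land on its nearest relative, with convincing depth and damage. The resulting SNPs are real differences between species, so quality filters keep them. In ancient dental calculus, *Candidatus* Tannerella abscondita maps to its sister *T. forsythia* this way. Because it lacks prtH and forsylisin, it resembles an early form that later became virulent.

How often this affects other genera is unknown, so let your clusters decide. If the four fall outside *R. bromii*, give them their own reference and alignment, mapping competitively to catch mixtures. If they fall inside and are unmixed, pursue the lineage, but check whether the gaps are AT-rich, since such regions can vanish from ancient DNA.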